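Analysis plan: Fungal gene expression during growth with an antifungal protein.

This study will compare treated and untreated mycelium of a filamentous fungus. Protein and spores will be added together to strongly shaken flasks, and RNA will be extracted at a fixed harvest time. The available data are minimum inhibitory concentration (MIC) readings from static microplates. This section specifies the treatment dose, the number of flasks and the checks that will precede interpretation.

The conventional choice of a tenth to a fortieth of the MIC risks leaving no treated sample. Under strong shaking, doses near MIC/60 can abolish growth from spores, and about half that can remove some 95% of the biomass, despite richer medium and heavier inoculation. These magnitudes rest on a single protein and fungus and will serve only to set the search range.

The dose will therefore come from a pilot matching the main run in vessel, volume, agitation, medium, inoculum and duration. Twofold steps will span MIC/16 to approximately MIC/1,000, alongside untreated cultures, and will be extended if partial growth is not bracketed. We will select a dose that reproducibly lowers mycelial weight while permitting extraction. Flasks per replicate will equal required mass divided by treated yield per flask, rounded up.

Before interpreting expression, we will compare the treated-to-control biomass ratio with the pilot value. Where inhibition is severe, delayed development will be considered as a contributor. Any question about acute responses will be addressed separately by short exposure of pregrown mycelium.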